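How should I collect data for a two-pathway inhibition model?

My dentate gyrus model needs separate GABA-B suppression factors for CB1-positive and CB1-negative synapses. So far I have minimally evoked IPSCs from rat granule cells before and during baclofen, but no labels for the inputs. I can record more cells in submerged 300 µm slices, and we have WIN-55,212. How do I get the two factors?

**Best answer:** Label each new input before baclofen, using an exposure short enough to reverse. Taking WIN to plateau leaves lingering suppression that would distort your CB1-positive factor.

At 10-12 ml/min and 32 °C, give 1 µM for 2 minutes and classify by whether the averaged response drops beyond baseline scatter. Wash roughly 5 minutes, antagonist-free. Only after stable, full recovery, add 10 µM baclofen for 5 minutes. Divide the mean from minutes 3-5 by the recovered baseline, then average within each class.

This reversibility has little supporting evidence, so test washout alone first.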